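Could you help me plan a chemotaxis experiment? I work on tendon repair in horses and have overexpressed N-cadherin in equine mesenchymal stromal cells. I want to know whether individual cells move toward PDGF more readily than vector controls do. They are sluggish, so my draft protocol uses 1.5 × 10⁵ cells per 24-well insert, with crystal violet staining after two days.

Cut both the cell number and the wait. N-cadherin can make crowded cells grip one another and stay above the filter, so your protocol could make faster cells look slower.

1. Seed about 2 × 10⁴ cells per insert, with a parallel set at 2 × 10⁵. Stromal cells are large, so estimate coverage as cell number × footprint ÷ membrane area, and lower the sparse dose if it is well above a tenth.
2. Pilot both lines at 4, 8 and 16 hours, staying below their doubling time.
3. Examine the tops before swabbing. Take the earliest countable time at which both sparse cultures are still mostly single cells.
4. If few cross, score entire membranes and add inserts before adding cells or hours.
5. Divide N-cadherin counts by vector counts separately for each density at the same time.

Similar ratios make crowding an unlikely explanation. If they differ, report both and base your answer on the sparse one. Evidence for outright reversal is thin, so let this comparison show whether it happens in horse cells.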